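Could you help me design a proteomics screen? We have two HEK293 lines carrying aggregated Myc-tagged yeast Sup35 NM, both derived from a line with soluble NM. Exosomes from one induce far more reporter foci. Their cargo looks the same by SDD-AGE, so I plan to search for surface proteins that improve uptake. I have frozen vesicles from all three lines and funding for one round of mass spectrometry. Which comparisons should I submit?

Check the cargo before spending that money. Your screen assumes equivalent assemblies, but SDD-AGE can look identical when small oligomers differ substantially, because they either dissociate or resolve poorly.

Bring intact vesicles from all three lines to equal NM concentrations in PBS. With no detergent present, expose them to 0.005% fresh glutaraldehyde at 37°C for 15 minutes. Stop each 15 µL reaction with 1 µL of 1 M Tris-HCl, pH 8, then run SDS-PAGE and probe the full lanes for Myc. Compare how the signal divides among monomer, oligomer bands, and heavy material.

The soluble line's vesicles are essential, since they may smear without containing aggregates. Treat its lysate too, expecting only monomer.

If the two inducers differ reproducibly, assembly size remains a competing explanation, so measure uptake directly before commissioning the screen. Evidence that small oligomers improve seeding is thin, and you should also repeat the reporter assay at equal particle counts. If the patterns match and the activity gap persists, submit independent harvests of both inducers, using the soluble line as your reference.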